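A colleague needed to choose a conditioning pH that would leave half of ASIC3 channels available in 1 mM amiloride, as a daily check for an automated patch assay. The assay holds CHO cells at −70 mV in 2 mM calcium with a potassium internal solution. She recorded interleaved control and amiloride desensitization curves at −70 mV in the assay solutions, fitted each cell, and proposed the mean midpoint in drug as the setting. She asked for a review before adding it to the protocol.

Her approach is sound, and the setting can go into the protocol.

A midpoint measured in amiloride becomes misleading when it is transferred to a very different voltage. Positive potentials expel the charged blocker from the pore, and most of the steady-state desensitization shift disappears, although the slowing of current decay remains. Such a transfer would require measuring each effect at the new voltage. Here, both the calibration and the assay run at −70 mV, so whatever voltage contributes is already included in her number. Recordings at positive potentials would not change the choice.

The review therefore comes down to the usual steps.

1. Confirm that each sweep starts from pH 8, conditions for 20 seconds, and tests at pH 6. Amiloride belongs only in the conditioning solution, so that block does not obscure the test response.

2. Try a longer conditioning step near the midpoint, because amiloride slows equilibration. If the response changes, lengthen the step in both calibration and assay.

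3. Normalize each cell's test peaks to its maximal response, and fit 1/[1 + 10^(n(pH50 − pH))]. Let n vary, since the drug makes the curve shallower.

4. Verify that calcium and the internal solution match the assay. Hers do, which matters because lowering calcium greatly enlarges the shift.

5. Average the midpoints in drug to obtain the setting, and record the control-minus-drug difference alongside it. Her interleaved controls are the right reference, as the shift can vary between batches.

6. Run the chosen pH on fresh cells and confirm that about half the response remains.

She makes no claim about where amiloride binds, so she needs no mutants, nor the drug-free checks that help distinguish disrupted gating from lost binding. The protocol should simply list the voltage, solutions and timing beside the chosen pH.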